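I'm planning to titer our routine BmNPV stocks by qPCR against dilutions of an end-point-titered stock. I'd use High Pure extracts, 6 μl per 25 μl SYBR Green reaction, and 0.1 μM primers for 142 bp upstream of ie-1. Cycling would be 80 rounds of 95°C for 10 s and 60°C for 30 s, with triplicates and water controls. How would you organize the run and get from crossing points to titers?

Your calibration relies on unknowns and reference having similar numbers of extractable genomes per infectious unit. That is reasonable for budded virus in clarified culture supernatant, and routine BmNPV stocks meet this condition much as AcMNPV stocks do. Old stocks, heavily lysed harvests or occlusion bodies could break the relationship, but similarly harvested and stored stocks should usually agree within the roughly two- to threefold uncertainty of an end-point titer.

Eighty cycles is more than you need and allows late primer products to appear in SYBR Green. It cannot alter earlier crossing points, though, and your low primer concentration helps. Add a melt curve and disregard signals near any water-control amplification or beyond the lowest reliable standard.

I would go ahead. Make five or six tenfold dilutions of the reference in medium, and extract these, the unknowns and a medium blank using identical input and elution volumes. Run everything in triplicate with water controls, including a tenfold dilution of each unknown extract, which should cross about 3.3 cycles later if there is no inhibition. Fit Cp = m × log10(titer) + b, looking for a slope of about −3.1 to −3.6 and a single matching melt peak. Each unknown's titer is then 10^((Cp − b)/m), multiplied by any extra dilution. The 6 μl input cancels because it is the same throughout. Report the results as equivalents of the reference's units, such as TCID50/ml, and use an end-point assay for any aged or unusually prepared stock.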